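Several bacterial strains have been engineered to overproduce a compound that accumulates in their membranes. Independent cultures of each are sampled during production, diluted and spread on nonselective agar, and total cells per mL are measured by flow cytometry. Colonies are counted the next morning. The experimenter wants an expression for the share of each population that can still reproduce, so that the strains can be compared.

Let a culture contain T cells/mL, of which a fraction f can form colonies. Plating V mL at fractional dilution d eventually gives TfVd colonies.

Product-stressed cells resume growth after varying delays, so by time t only a fraction p(t) of those colonies is visible:

N(t) = TfVd × p(t).

The apparent culturable fraction is therefore f × p(t), and comparing strains A and B gives

apparent ratio = (fA/fB) × (pA(t)/pB(t)).

Equal incubation does not cancel the second factor, because even closely related strains can recover at different speeds. A slow strain may survive far better yet look worse. Averaging replicates leaves this factor intact.

To remove it, let both values of p approach one. After the first night, keep the plates at room temperature, protected from drying, and mark new colonies daily. Allow at least five days, stopping once every strain has gone two consecutive days without additions. From plates with 30–300 final colonies, calculate f = N(final)/(TVd), and report time to plateau separately.

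Five days rests on limited evidence, so let your own counts establish the endpoint.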